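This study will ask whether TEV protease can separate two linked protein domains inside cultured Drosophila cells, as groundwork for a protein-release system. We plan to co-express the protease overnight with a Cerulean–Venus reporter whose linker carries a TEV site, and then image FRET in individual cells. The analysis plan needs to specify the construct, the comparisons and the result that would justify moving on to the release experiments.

**Construct.** The site will retain glycine at P1′, followed directly by FLAG and then Venus. FLAG will remain on the released Venus.

**Rationale.** We will not equate overnight co-expression with complete cleavage. In HeLa cells, a canonical site immediately before Venus is cut only partly, even at high protease doses, leaving more than half of the FRET and depleting acceptor relative to donor. Methionine at P1′ nearly abolishes cutting there. Glycine followed by FLAG gives nearly complete cleavage with much less protease plasmid and preserves the acceptor. Because this behavior is established in human cells, we will treat the design as a starting point in fly cells and assume neither success nor failure.

**Procedure.**

1. We will express C-terminally truncated TEV protease carrying S219V, T17S, N68D and I77V, adapting the promoter and, if needed, the human-optimized codons to fly cells.
2. We will transfect about 500,000 cells per well of a 12-well plate with 100 ng of reporter and 0, 100 or 850 ng of protease plasmid.
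3. Cells will grow overnight under their normal culture conditions and be replated on suitably coated glass two hours before imaging.
4. Calibrated three-cube imaging will provide FRET efficiency and donor-to-acceptor ratio for each cell.

**Analysis.** We will compare each dose with the no-protease wells and report the full distribution across cells. Nearly complete cleavage with a preserved acceptor should appear as FRET near zero, little scatter and a ratio near one. Ambiguous wells will be blotted for uncut reporter.

**Decision.** If much reporter remains uncut at 850 ng, we will try different flanking residues or a relocated site. Otherwise, we will begin the release experiments with the glycine–FLAG design at the lowest dose that meets the three imaging criteria.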